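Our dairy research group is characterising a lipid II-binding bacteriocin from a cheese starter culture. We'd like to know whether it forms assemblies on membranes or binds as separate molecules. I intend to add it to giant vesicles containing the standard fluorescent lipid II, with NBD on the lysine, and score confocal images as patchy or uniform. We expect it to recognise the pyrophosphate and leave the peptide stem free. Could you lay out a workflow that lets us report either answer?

Your assay can support a positive for clustering, but uniform images alone won't justify a negative. Plectasin is the known warning: it assembles, yet shows no clusters with NBD on the lysine and does show them with NBD on the tail. Whether your bacteriocin behaves that way is unknown, and leaving the stem free is no guarantee that the standard probe is reliable.

1. Begin with DOPC giant vesicles containing 0.4 mol% of your probe, with and without bacteriocin. Clear patches that depend on the peptide are enough to report clustering. Go to step 4 to show that the peptide itself assembles.
2. If you see nothing, commission lipid II with NBD at the far end of the isoprenyl tail. This is the key change, though the custom product may not act exactly like natural lipid II.
3. Run the two probes in parallel, each at 0.4 mol%, with the same buffer, incubation and imaging conditions. For each, include untreated vesicles, bacteriocin, and a teixobactin positive control.
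4. Ask a specialist facility for a dye-free test. Atomic force microscopy with 1% lipid II is one choice. The other is signal-enhanced solid-state NMR with 0.5 mol% lipid II, looking for contacts in an equimolar mixture of separately nitrogen-15-labelled and carbon-13-labelled bacteriocin. Either way, include membranes without lipid II.

If clusters appear only with the tail label and step 4 confirms assembly, adopt the tail label. You will have demonstrated a false negative, with its mechanism still open. If the parallel run gives similar clusters with both labels, carry on with the standard one. If both stay uniform, both could be failing, so base your report on the dye-free test.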